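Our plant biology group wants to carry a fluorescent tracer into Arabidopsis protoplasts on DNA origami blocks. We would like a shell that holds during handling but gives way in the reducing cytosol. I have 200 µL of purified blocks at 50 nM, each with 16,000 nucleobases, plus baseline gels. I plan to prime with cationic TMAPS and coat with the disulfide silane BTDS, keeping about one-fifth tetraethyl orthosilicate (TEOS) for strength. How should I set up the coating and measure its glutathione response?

The most useful change is to drop the TEOS you were keeping for strength. A minor share of it can decide how the entire shell behaves. It seems to form a protective network while the larger BTDS is still slowly being incorporated, and that network has no disulfides to cleave. Your blocks could stay sealed, and you might wrongly blame the protoplasts.

Use BTDS alone after priming, and make up for its sluggishness with a larger dose and a longer reaction. The amount of each silane is origami concentration × volume × nucleobases per block × molar excess. Your tube holds 10 pmol of blocks, or 160 nmol of nucleobases.

Add 0.96 µmol of TMAPS for a sixfold excess. Follow with 20 µmol of undiluted BTDS for a 125-fold excess, and keep the tube rotating for four days. Fold some extra blocks for controls. Leave some bare, and give others TMAPS followed by a 15-fold excess of TEOS for six hours.

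Before involving cells, treat coated aliquots for three hours with or without freshly made 10 mM glutathione. Wash them, then move them and the controls into magnesium-free Tris-acetate-EDTA for three hours or more. Examine them on an agarose gel or by electron microscopy.

You want the bare blocks and reduced BTDS blocks to break down while the rest survive. If BTDS blocks break down without glutathione, the shell is underbuilt, so increase precursor and time. Leftover silica after reduction is acceptable, since protection can be lost before all the silica goes. Passing this test still leaves opening inside protoplasts to be shown.

Labs do not all see the same behavior, and the limited evidence against blending comes from crystals. If you want to know whether your original mixture works on individual blocks, coat a small extra aliquot with it and challenge it alongside the others.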